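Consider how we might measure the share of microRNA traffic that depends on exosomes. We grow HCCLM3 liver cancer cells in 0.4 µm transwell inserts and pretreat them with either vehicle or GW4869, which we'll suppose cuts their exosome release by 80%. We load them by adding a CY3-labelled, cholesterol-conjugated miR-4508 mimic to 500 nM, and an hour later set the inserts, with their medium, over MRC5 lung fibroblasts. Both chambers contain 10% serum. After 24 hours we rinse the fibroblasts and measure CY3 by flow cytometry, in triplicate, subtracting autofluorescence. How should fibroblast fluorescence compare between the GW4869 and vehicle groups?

I first need to trace where the label goes. The mimic is added to the insert at 500 nM, and an hour later the insert moves over the fibroblasts with that same medium. There is no wash, so whatever the cancer cells have not taken up, probably the great majority, comes along.

Can it reach the fibroblasts without exosomes? The duplex is only a few nanometres across, and even bound to albumin or lipoproteins it is far smaller than a 400 nm pore. Its cholesterol is there to let it enter cells unaided. With typical volumes, equilibration would give roughly 100–200 nM below. A cell layer will slow that, but HCCLM3 cells are unlikely to form a tight seal, and even a tenth of that concentration should label fibroblasts over 24 hours. Serum may slow uptake and degrade some mimic, but the cytometer counts CY3 whether or not the RNA is intact, and rinsing will not remove internalised label.

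Now I set the exosomal route beside this. The donors take up perhaps a few percent of the dose, export a small fraction of that in exosomes, and the fibroblasts capture only some of those. I would roughly estimate that this supply is orders of magnitude smaller. Even if exosomes provided a generous 5% of the signal, cutting their release by 80% would lower fluorescence by only 4%.

So I expect clearly fluorescent fibroblasts at about the same level in both groups, because direct uptake of leftover mimic will dominate. That would say nothing about the share of microRNA traffic that depends on exosomes. I would load the donors separately, wash thoroughly, and transfer them in fresh medium, maintaining GW4869 inhibition. I would also run a cell-free insert with mimic and test the final wash. Since cholesterol conjugates can still leave membranes on serum carriers, I would compare vesicle-depleted with intact conditioned medium, and ideally follow a microRNA expressed by the donors themselves.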